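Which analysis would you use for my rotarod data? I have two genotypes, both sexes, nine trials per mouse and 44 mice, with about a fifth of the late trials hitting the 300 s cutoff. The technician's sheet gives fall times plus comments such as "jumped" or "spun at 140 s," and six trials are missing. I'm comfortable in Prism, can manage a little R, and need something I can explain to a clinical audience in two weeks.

I'd use a mixed-effects Cox model. It treats 300 s as "still on when we stopped," whereas ANOVA treats it as a fall and can understate differences. Clinicians also know hazard ratios already.

With one row per trial, use R's coxme package: coxme(Surv(time, event) ~ genotype + sex + factor(trial) + (1 | mouse), data = d). A hazard ratio of 2 means twice the rate of falling at any moment among mice still on. To ask about learning, add a genotype by trial interaction with trial as a number.

Settle the comments first, blind to genotype. Falls get event = 1 at the fall time, even after a spin. Cutoffs and clear jumps get event = 0, but rerun with jumps as falls, since struggling mice may jump. Leave the six missing trials out, keep those mice, and check that the gaps weren't due to poor performance.

If "spun" means clinging and riding around, and was logged consistently, also model time to first spin or fall. A deficit there fits poor coordination, while one arising only afterward suggests less ability or motivation to hold on. If the notes are patchy, rescore any video, or report "rotarod performance" and say that coordination, grip and motivation can't be separated.

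Check proportional hazards with cox.zph on the equivalent coxph model. If that fails badly, or R eats your first week, compare each mouse's median latency by Mann-Whitney in Prism, which is defensible but loses the learning curve. For the talk, show median latency by trial with the ceiling marked, alongside the hazard ratio and its confidence interval.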